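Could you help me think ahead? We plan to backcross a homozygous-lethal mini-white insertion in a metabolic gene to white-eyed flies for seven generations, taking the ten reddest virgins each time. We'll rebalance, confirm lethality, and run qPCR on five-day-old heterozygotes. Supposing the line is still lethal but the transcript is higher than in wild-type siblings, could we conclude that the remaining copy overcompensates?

Not from that alone. Both of your checks, colour and lethality, are properties that an insertion somewhere else could share. When identity rests on such shared traits, repeated selection can substitute one thing for another while every check goes on passing.

A balanced chromosome can harbour an unrecorded second insertion, which recombines away in females. If it makes more pigment, your ten reddest virgins may eventually carry it alone. You would then be proposing compensation in flies with two intact copies of the gene.

Raised expression doesn't exclude this. In jeb[k05644], the real allele is orange-eyed and lowers the transcript by about a quarter, whereas the red-eyed second insertion comes with a rise of about a third. Both are homozygous lethal. The rise is unexplained, and one stock can't tell us which shade is right in yours.

So separate every shade as it appears, comparing flies of equal age and sex, and genotype the founders after breeding by PCR from the transposon into your gene. Keep junction-positive lines until they give only one pigmented shade, and retest. If a finished line lacks the junction, restart from the original stock. Only then measure RNA, with about six biological replicates, since a drop of a quarter is just 0.4 cycles.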